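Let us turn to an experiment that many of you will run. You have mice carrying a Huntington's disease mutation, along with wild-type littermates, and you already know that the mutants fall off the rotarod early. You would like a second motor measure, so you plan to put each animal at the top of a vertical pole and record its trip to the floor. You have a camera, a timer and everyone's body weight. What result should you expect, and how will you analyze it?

Most people predict that the mutants will take longer, and then compare total times. The trouble is that a mouse can get down quickly by doing the task badly. Sliding, weak braking or an urge to escape might each save seconds, although those explanations have not been tested.

So begin by asking which model you have, how old it is and which task it faces. Expect BACHD mice to descend faster than wild-types from 2 to 12 months, by roughly one to two standard deviations, despite their rotarod deficit. Expect N171-82Q mice to be faster at 6 to 10 weeks, with males turning slower by 14. Expect heterozygous zQ175 mice to be slower at 6 months. This guidance rests on one laboratory, and findings elsewhere are mixed, so try your own pole first and keep your tests two-sided.

Now for the procedure. Use a rough rod, 15 mm wide and 80 cm long, and start each mouse head-up. Train today and test tomorrow, giving five trials at least 30 minutes apart. From the video, take starting latency, turning time and total time separately. Then count every slide and fall. That count matters most, because it tells you what a short time means.

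If you average the four shortest trials, you may be selecting the slides. Run the analysis again on controlled descents alone, and report how many trials each genotype lost. To address body size, repeat it with only those mutants within two standard deviations of the mean wild-type weight.

Finally, put the times beside rotarod performance, beam slips, climbing frequency and grip strength divided by weight. When the mouse that finishes first also makes the most mistakes, you have no grounds for calling it better coordinated.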